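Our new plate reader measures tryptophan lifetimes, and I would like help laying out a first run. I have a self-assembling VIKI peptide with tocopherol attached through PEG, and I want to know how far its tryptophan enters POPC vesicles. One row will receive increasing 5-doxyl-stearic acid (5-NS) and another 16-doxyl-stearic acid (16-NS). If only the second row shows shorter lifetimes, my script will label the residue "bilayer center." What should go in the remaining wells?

Use them to measure water exposure, and change that script. With POPC, the tryptophan of these tagged peptides is quenched by 16-NS and not 5-NS while staying at least partly exposed to water. Reading lifetimes in a plate does nothing to change that.

Give most of the space to acrylamide, which penetrates bilayers poorly. Run series with 5 μM tagged or untagged peptide, each with and without 0.5 mM POPC. Excite at 290 nm and fit I0/I = 1 + Ksv[Q], where [Q] is the acrylamide concentration.

Next, collect emission spectra of 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC, and compare their centers of mass.

Reserve a block for binding. Add increasing peptide to di-8-ANEPPS-labeled vesicles, alongside solvent and free-tocopherol controls, and look for a falling 455/525 nm excitation ratio at 670 nm emission.

Have the script leave depth blank whenever 16-NS alone quenches, and print "at least partly exposed" when Ksv keeps most of its buffer value and the spectrum moves red.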